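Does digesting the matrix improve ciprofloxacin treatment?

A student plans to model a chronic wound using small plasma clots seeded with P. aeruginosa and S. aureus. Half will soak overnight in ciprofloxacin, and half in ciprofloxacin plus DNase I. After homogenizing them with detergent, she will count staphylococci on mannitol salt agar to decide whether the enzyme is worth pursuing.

In this system, adding DNase I drives staphylococcal counts upward despite the antibiotic. That alone cannot show failure, because one colony may come from one bacterium or from twenty stuck together.

She needs two further groups, buffer alone and DNase I alone, to see what the enzyme itself does. She must also compare the suspensions under a microscope before plating. Where clumps differ, mild sonication of every group's washed samples is worth trying first, provided it leaves single cells alive. She should give up on the enzyme only if equally dispersed samples still show no benefit.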